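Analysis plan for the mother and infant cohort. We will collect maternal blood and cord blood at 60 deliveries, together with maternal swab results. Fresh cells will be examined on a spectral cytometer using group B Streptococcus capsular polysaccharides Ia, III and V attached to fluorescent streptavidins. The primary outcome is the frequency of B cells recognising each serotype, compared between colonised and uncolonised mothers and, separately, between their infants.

Signal arises whenever a cell captures polysaccharide, and these sialylated capsules also bind some B cells apparently through Siglecs. Spectral unmixing, dump channels, streptavidin decoys and dual labelling cannot correct that binding. We will therefore pre-block with 10 µg/mL unlabelled anti-Siglec-9 before adding probes. Each serotype will have a unique fluorochrome pair, and only B cells positive for exactly that pair will count. Cross-reactive cells will be reported separately. Because supporting evidence is thin, we will check in blocked and unblocked aliquots that cross-reactivity falls while single-serotype populations persist.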